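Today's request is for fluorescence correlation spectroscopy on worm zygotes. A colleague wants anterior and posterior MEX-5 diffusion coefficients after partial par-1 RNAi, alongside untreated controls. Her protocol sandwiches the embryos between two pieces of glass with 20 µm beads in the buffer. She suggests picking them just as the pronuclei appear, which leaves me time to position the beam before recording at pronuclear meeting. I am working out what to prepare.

An embryo is roughly 30 µm thick, so those beads still leave it flattened. With her timing, the flattening starts while polarity is being established. Partly depleted embryos might respond variably even if controls are fine, and I would attribute the resulting mobility differences entirely to RNAi.

What I most need, then, is embryos that did their polarizing in the uterus. I will align and calibrate before cutting any worms, close the sandwich promptly, note the time, and check stages immediately by transmitted light. For both treatments, the maternal pronucleus must already be migrating at closure, and the embryo must not be past meeting. Her newly visible pronuclei are too early. If a slide has only young or ambiguous embryos, I will make another, since waiting would not undo the squeeze. All recordings stay at pronuclear meeting.

I am extrapolating from one par-1 mutant, and I do not know the size or direction of any effect here. A separate batch mounted early and recorded at meeting will let me compare means and scatter.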